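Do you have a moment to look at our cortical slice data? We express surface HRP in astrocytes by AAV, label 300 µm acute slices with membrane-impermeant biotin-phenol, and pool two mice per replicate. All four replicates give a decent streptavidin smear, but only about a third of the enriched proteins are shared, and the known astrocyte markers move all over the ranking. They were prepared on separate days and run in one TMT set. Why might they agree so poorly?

My best bet is variation in slice health between days. Cut and dying cells admit the probe, so HRP still in the secretory pathway can label intracellular proteins, while debris gets labelled outside. A smear looks fine either way.

1. Check the existing data for damage first. If ER and cytosolic proteins dominate the discordant hits, standardise cutting, use protective NMDG recovery and allow an hour in carbogenated ACSF.
2. The analysis may exaggerate disagreement, since hit lists overlap poorly near a cutoff. Plot replicate log ratios over the negative controls against each other. If they correlate well, use limma across all four. Avoid normalising controls and labelled channels to equal totals.
3. AAV expression or reagent penetration may vary. Resection a labelled slice and stain for the HRP tag and biotin. Patchy or neuronal expression calls for adjusting the injection or dose. A biotin rim calls for thinner slices or longer probe incubation, about an hour.
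4. Capture may be inconsistent. Streptavidin signal remaining in the flow-through means you need more beads, while bright controls suggest blood peroxidase activity, which perfusion reduces.

Next time, include a no-HRP control each day, time the peroxide exactly, freeze the quenched slices and enrich everything together. Split one lysate into two pulldowns to separate processing noise from tissue variation.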